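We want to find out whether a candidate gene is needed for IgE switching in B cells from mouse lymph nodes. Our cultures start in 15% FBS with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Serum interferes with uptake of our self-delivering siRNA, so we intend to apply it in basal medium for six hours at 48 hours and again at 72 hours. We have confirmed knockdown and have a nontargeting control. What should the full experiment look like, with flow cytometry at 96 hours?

Supplement both delivery periods with corticosterone, beginning at 100 ng/mL (about 290 nM). FBS provides glucocorticoids that act directly on B cells to encourage IgE switching. Two short gaps reduce IgE while sparing IgG1, so even your nontargeting control would have a depressed baseline, and you could underestimate a gene involved in the steroid response.

1. Keep 2-mercaptoethanol, 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40 in the delivery medium. Afterward, wash the cells back into serum medium. B-27 also restores IgE because it contains corticosterone, but it brings albumin with it. Do not count on defined lipids, progesterone or triiodothyronine.

2. Calibrate first. Divide each mouse's cells among uninterrupted serum, basal medium periods, and basal medium periods with a range of steroid doses. Equalize washes and solvent.

3. At harvest, strip receptor-bound IgE with 0.1% trypsin for one minute. Quench with cold serum, fix, permeabilize, and stain for IgE and IgG1.

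4. Using IgE-positive percentages, compute recovery = (supplemented − unsupplemented) / (uninterrupted serum − unsupplemented). Take the dose closest to one, since excess steroid can push IgE above normal. If you substitute dexamethasone, it may also nudge IgG1 upward and favor plasmablast-like gene expression.

5. Verify the cause by pulsing cells in complete medium with a nontoxic dose of the receptor antagonist mifepristone. Expect less IgE with steady IgG1. Dexamethasone should selectively increase epsilon germline transcripts.

6. Give targeting and nontargeting wells the same steroid dose, and include a pair without steroid. If knockdown lowers IgE mainly when steroid is present, the gene may help carry that signal, which appears to reinforce CD40 signaling through NF-κB.

This approach rests on mouse cultures in 15% serum, and the starting dose is not optimized, so let your calibration decide. Confirm that knockdown still works with steroid present, and do not extend the conclusions to human cells or baseline IgE in animals.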